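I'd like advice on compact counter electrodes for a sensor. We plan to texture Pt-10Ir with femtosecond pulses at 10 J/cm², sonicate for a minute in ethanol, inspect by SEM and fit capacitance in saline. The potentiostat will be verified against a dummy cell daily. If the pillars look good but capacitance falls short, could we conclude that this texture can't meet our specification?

Instrument error is the usual suspect, but your daily verification covers it. Notice instead that every observation follows a removal step. Whatever is least firmly attached can leave with the intended target, and its absence looks natural. Detergent used to let antibodies into macrophages does this: surface vesicles vanish while the cells stay put, so counts read low.

Your pillars could likewise remain while shedding useful area, and you might reject an adequate texture. So no, you couldn't conclude that. At your fluence, a minute's sonication can detach 5–10 µm pieces, lowering capacitance and charge storage.

Switch to a CO₂-snow jet, which stabilizes about as well, takes smaller pieces (up to 2–4 µm) and generally retains more capacitance. Use before-and-after images of the same spots to select the gentlest spray that clears the nanoparticles, and confirm stability through 45 voltammetry cycles before judging the design.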